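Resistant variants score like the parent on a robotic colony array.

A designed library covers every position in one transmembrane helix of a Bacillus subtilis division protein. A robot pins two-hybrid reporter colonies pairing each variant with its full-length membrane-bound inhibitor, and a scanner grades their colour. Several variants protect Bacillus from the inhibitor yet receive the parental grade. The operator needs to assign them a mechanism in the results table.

Mark them as unresolved. Scanned colour can stay constant even when a substitution prevents recruitment in Bacillus. Move the variants into the native locus and measure the share of marker-labelled division rings holding fluorescent inhibitor, after verifying fusion integrity and abundance. If a stable inhibitor segment finds the septum unaided, re-pin the array with it, retaining full-length and parental controls. The segment need not inhibit growth. Assign impaired recruitment where localization disappears, segment signal drops and uninduced length is normal. Consider activation or tolerance where recruitment survives or cells are short.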